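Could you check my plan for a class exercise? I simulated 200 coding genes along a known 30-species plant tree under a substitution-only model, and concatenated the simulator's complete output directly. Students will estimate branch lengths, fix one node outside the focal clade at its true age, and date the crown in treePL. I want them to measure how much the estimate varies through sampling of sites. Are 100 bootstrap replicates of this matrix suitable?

Yes, go ahead. With real reads and a distant calibration, assembly, alignment and filtering can alter relative branch lengths, so ages need checking across pipelines. Your sequences come straight from a simulator without indels or missing genes, so homology is known and there is nothing to assemble or filter.

Have students cross-validate smoothing, resample codons, re-estimate branch lengths and date each replicate. The central 95% of ages describes the sampling variation you want. Compare it with the true age too, since bootstrapping does not reveal model bias.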